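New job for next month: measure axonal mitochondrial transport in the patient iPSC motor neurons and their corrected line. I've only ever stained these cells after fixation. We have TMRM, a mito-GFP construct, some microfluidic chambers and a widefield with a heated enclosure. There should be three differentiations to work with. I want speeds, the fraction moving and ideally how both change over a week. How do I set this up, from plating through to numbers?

I'd use sparse mito-GFP in the microfluidic chambers, which make axon direction unambiguous. TMRM depends on membrane potential, so it could miss unhealthy patient mitochondria.

1. Mount chambers on glass coated with polyornithine and laminin. Seed roughly 100,000 cells each, with three chambers per line per differentiation, running both lines together.
2. Label around 10 to 20% of neurons, ideally by lentivirus. Allow 10 to 14 days for axon growth, with BDNF and GDNF distally.
3. Image on days 0, 3 and 7 of your measurement week at 37°C, with CO2 or HEPES buffering. Equalise reservoir levels to stop flow.
4. At 60x, record one frame every two seconds for five minutes, using low light and about 100 ms exposures. Take ten axons per chamber at a consistent distance from the somata.
5. Make kymographs in Fiji and analyse them blind. Define moving beforehand, for example as displacement over 2 µm, and report that fraction plus anterograde and retrograde speeds excluding pauses. Expect roughly 10 to 40% moving, at 0.2 to 1 µm/s.
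6. Compare genotype across days, treating differentiations as your three replicates.

Practise on a spare chamber first. If axons won't cross, use sparse cultures in glass-bottomed dishes. If expression fails, 20 nM TMRM will track the polarised population.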